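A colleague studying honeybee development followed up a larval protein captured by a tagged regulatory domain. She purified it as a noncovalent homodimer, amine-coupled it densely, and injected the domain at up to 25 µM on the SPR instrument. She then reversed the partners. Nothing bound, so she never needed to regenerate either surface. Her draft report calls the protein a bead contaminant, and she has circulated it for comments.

The runs support a narrower conclusion, which is that the intact dimer does not detectably bind. Larval extract may have supplied loose subunits, and a site on their pairing surface would have been inaccessible in both of her experiments.

I recommend one further test before rejection. She should prepare a fresh, sparse surface with light activation, since dimers anchored through both halves cannot shed a subunit. After recording the coupled response and repeating the intact titration, she should give a 30–60 second pulse of 10 mM glycine and restore buffer, progressing from pH 3 toward pH 2 only as required. The coupled response must fall to a plateau near one half. She can then inject the domain again across 0.05–25 µM.

A dose-dependent signal would preserve the candidate, provided unrelated analytes do not bind and the domain ignores another acid-treated protein. A silent, halved surface would justify rejection, whereas failure to halve leaves the matter undecided. The frequency of monomer-only binding is unknown, and a positive would not establish function in the bee.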